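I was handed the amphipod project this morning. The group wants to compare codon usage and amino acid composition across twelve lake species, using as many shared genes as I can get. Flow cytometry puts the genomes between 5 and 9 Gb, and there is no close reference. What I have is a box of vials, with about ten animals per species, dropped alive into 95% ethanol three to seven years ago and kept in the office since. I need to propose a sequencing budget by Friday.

I only need coding sequence. Shotgun reads would mostly miss it, and capture would confine me to baited loci. Transcriptomes would suit me best, and my instinct is to budget for fresh animals. But have I any evidence that this RNA is gone? Dehydration probably slows its breakdown, and an assembler can join overlapping pieces. Spiders shelved like this can give a few thousand shared single-copy genes and BUSCO recovery near 90%. I can't assume that for crustaceans, so the first expense will be a pilot.

I'll set vouchers aside and take three animals, one from the oldest vial. Each gets blotted, powdered whole over liquid nitrogen, and extracted in 900 µl of TRIzol with 8 µl of glycogen. I'll choose extracts by their entire Bioanalyzer trace, since a natural 28S break can spoil integrity scores. Then come low-input cDNA amplification, Nextera XT libraries, paired 250 bp reads and Trinity.

After removing food and microbial transcripts, I'll count complete and fragmented BUSCOs separately. I'll request boat time only for species that keep failing.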